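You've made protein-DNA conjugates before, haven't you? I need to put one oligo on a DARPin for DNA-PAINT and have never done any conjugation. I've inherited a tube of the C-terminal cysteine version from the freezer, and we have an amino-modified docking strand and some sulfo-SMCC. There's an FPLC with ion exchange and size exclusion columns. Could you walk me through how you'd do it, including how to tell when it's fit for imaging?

I haven't done bench work myself, but your reagents suit the standard route: activate the oligo with sulfo-SMCC, couple it to the cysteine, and purify by anion exchange. First confirm that the inherited DARPin has only one cysteine, and run untreated and TCEP-treated aliquots on a nonreducing gel. Disulfide dimer, at twice the monomer mass, is common after storage and can't couple through its cysteine. TCEP usually clears it, but if it persists, try 10 mM DTT for 30 minutes at room temperature and check again.

Dissolve 30 nmol of oligo in 100 µL of phosphate buffer at pH 7.5, desalting first if it contains Tris or ammonium salts. Add a 50-fold excess of sulfo-SMCC, freshly dissolved in DMSO, for an hour at room temperature. Desalt twice into PBS with 1 mM EDTA at pH 7.0, because leftover linker will cap your cysteine. Check the resin's cutoff, as short docking strands are easily lost. Ethanol precipitation followed by one desalt also works.

Meanwhile, reduce 10 nmol of DARPin at about 100 µM with 5 mM TCEP for 30 minutes, or DTT if the gel called for it, and desalt into the same buffer. Desalt twice after DTT, since it consumes maleimide. Immediately mix with two to three equivalents of activated oligo and leave for two hours at room temperature or overnight at 4 °C.

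Run anion exchange in 20 mM Tris, pH 8, from 50 mM to 1 M NaCl, watching 260 and 280 nm. Free protein usually elutes first, with conjugate and free oligo later and close together. Use size exclusion if they overlap. Poor coupling usually means residual reductant, hydrolyzed maleimide or remaining dimer, so recheck the reduction and repeat with fresh linker and better desalting.

It's ready for a test image when SDS-PAGE shows one shifted band that stains for both protein and DNA, with little of either free. Unconjugated DARPin matters most because it occupies targets invisibly. Estimate concentration at 260 nm, where the DNA dominates. Then stain a known structure at roughly 20 to 50 nM and image with 0.1 to 1 nM imager. You want the expected pattern with repeated blinking, and little signal in target-negative and imager-only controls. Freeze single-use aliquots at −80 °C.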